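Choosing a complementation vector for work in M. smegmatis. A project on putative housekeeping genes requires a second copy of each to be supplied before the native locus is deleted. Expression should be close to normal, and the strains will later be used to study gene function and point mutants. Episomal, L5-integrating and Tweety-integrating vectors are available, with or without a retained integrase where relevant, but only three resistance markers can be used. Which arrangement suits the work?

Use an L5-integrating vector without a retained integrase, carrying each gene under its native promoter. A single copy gives roughly normal expression, and supplying integrase on a co-electroporated suicide plasmid prevents it from driving later excision. Include about 300 to 500 bp upstream, or the operon's promoter for an internal gene.

Put the first marker on this copy, then make an unmarked, in-frame deletion of the native locus so that the deletion marker is reusable. Put point mutants on an L5 vector with the second marker and exchange them for the resident copy, again supplying integrase transiently. Confirm loss of the first marker and sequence the allele, because double integrants can make a dead mutant look functional. Run wild-type and empty-vector swaps alongside to test essentiality, since a gene that deletes only with a second copy present can still be dispensable. If both swap in about equally well, the gene is not needed under those conditions and you have your null.

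Keep the third marker for Tweety, which integrates at a separate site and can carry a reporter, partner gene or regulated copy for studying lethal alleles. Kanamycin at 20 to 25, hygromycin at 50 and zeocin at 25 µg/ml work well if those are available.

Check expression by RT-qPCR, since position can affect it. Retaining integrase is convenient for short experiments under selection, while episomal vectors are best reserved for overexpression or for cases where one copy fails to complement.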